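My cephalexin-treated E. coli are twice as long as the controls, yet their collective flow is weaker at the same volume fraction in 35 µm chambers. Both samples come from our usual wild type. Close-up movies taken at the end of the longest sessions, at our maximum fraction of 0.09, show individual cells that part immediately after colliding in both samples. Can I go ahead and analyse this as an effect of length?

Yes, proceed with your wild type. A flu deletion becomes necessary when elongation makes cells clump through Antigen 43, mixing stickiness with shape. Your close-ups show that both populations stay dispersed at the density and duration where sticking would be most evident.

For each length, take the normalized velocity spectrum at its high-density peak position and subtract the dilute value. Plot that amplitude against local volume fraction, keeping chamber height fixed and estimating uncertainty across independent cultures. Weaker collective flow is plausible for moderately lengthened cells at this depth.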